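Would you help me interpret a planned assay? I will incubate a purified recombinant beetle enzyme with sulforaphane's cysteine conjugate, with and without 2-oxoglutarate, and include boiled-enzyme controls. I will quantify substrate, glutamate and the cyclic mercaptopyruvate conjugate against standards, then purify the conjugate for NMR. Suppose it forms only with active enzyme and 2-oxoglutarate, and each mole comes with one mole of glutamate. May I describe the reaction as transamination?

Loss of the cysteine nitrogen from a product does not, by itself, show where the nitrogen went. That matters when a route is inferred from excreta. Cabbage stem flea beetle fecal extracts contain a 4-amino analogue of your product, which retains the nitrogen and partly converts to the 4-hydroxy form during purification. Isolating the hydroxy form from such material leaves the route open.

Your design measures the nitrogen's destination. A requirement for 2-oxoglutarate, together with matching glutamate from a purified enzyme, is direct evidence of amino transfer. Conversion of an amino analogue during workup would not account for that balance. The ordinary reading applies, and you can characterize the enzyme in the ordinary way.

1. Run the complete reaction beside your boiled-enzyme and no-oxoglutarate controls. These tie the product to both the catalyst and the amino acceptor.

2. Quantify substrate, product and glutamate in aliquots of the same reaction, using your standards. The product appears at [M−H]− 296.009. Use these analytical amounts for the balance, since preparative recovery is seldom complete.

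3. Subtract the control backgrounds and divide moles of glutamate formed by moles of conjugate formed. The one-to-one ratio you describe is what transamination predicts. Report substrate consumption alongside it.

4. Purify the product by your normal procedure and confirm its identity by NMR. Your mechanistic evidence comes from the reaction balance, so you need no labeled feeding experiment or special isolation of the amino form.

5. State the conclusion for this enzyme under these conditions. Its share of the metabolism in a living beetle is a separate question that your claim does not have to answer.

If the results are as you suppose, go ahead and report that the enzyme transaminates the cysteine conjugate with 2-oxoglutarate as acceptor.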